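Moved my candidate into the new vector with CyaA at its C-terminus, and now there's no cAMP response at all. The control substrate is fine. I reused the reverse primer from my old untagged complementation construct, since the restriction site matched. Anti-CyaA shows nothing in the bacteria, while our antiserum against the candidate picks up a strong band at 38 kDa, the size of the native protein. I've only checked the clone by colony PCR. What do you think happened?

Your old reverse primer almost certainly carried the gene's stop codon. Translation would end before CyaA, giving exactly what you see: abundant native-sized protein, no CyaA band and no cAMP. Colony PCR wouldn't reveal that.

1. Look at the primer sequence today for an in-frame stop just before the restriction site, remembering to read the reverse complement.
2. Sequence the plasmid across the junction. If there's no stop in the primer, the next likeliest cause is a frameshift, since a matching site doesn't guarantee a matching frame and translation could end shortly afterwards.
3. Reclone with a primer that omits the stop and keeps CyaA in frame, or fix the existing plasmid by site-directed mutagenesis. Translate the whole planned fusion on screen before ordering, as some sites, such as XbaI, can introduce a stop themselves.
4. Sequence the new clone and blot before infecting. With the usual CyaA domain, both antibodies should detect a band at roughly 80 to 85 kDa.

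Only if the sequence is perfect would I suspect cleavage of the fusion, and then I'd change the linker. If your strain still carries the native gene, include an empty-vector lane, because some of that 38 kDa band will be endogenous. This run says nothing yet about whether your candidate is translocated.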